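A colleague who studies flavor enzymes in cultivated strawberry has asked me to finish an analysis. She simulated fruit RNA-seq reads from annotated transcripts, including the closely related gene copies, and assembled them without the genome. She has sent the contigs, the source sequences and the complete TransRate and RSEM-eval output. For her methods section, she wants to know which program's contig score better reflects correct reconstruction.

Above all, I must run the comparison twice, with and without the bottom-scored contigs, and send her both results. These programs divide ambiguous reads among competing contigs. A faithful sequence enclosed in a longer one may get none and be scored as worthless, while its alignment to the truth still looks excellent. A heap of such cases can hurt one program's correlation much more than the other's, even enough to swap their places.

First I need the truth column. I'll take reciprocal best alignments and divide correct bases by contig length for P and by transcript length for R, giving F = 2PR/(P + R). Missing a reciprocal hit doesn't prove an error, so I'll simply count those contigs apart.

Next I'll draw score against F for each program and see whether a strip along the bottom stretches into high F. I'll mark contigs at the TransRate minimum, and start with zero or below for RSEM-eval, testing that boundary against its read counts. Negative values can be clipped in the plot but stay intact in the calculations. Since some marked contigs may be truly misassembled, I'll also check that the accurate ones do lie within other contigs and receive hardly any reads.

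Then come the two passes. The first gives each program's Spearman correlation on every matched contig, with tied ranks averaged. The second excludes contigs marked by either program, so both face the same rows. For each pass I'll give her the number of contigs, both correlations, and their difference with a paired bootstrap interval. I'll add the marking rules and how many each caught.

She shouldn't quote the second pass alone, as it is selected on the very scores under test. If few contigs are marked, the passes should barely differ. If they disagree, she should write that the ranking depends on bottom-scored contigs. Only agreement supports a winner, and one assembly won't show that it wins elsewhere.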